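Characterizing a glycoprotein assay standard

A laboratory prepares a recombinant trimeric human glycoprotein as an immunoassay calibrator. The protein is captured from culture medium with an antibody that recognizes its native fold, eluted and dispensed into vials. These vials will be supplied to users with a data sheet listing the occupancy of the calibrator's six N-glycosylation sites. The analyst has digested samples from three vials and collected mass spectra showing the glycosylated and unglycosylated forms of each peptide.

The first task in any occupancy measurement is to decide which molecules the result must describe. A fold-dependent antibody can enrich well-glycosylated molecules, even with respect to sites far from its epitope. This causes error when the eluate is used to represent everything the cells secreted, a question that calls for tag capture and size exclusion.

Here the data sheet describes the contents of the vials, and those contents are exactly what was sampled. Any preference of the antibody is already part of the product. The ordinary calculation is therefore correct.

For each of the six sites, integrate the glycosylated peptide signals and divide their total by the sum of the glycosylated and unglycosylated signals. Do this separately for each vial, then tabulate the mean and standard deviation by site. The spread reflects vial and analytical variation within this lot, so later lots need their own measurements.

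Identify the material on the sheet as antibody-purified calibrator. No further purification is needed, and the values should be entered without adjustment.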